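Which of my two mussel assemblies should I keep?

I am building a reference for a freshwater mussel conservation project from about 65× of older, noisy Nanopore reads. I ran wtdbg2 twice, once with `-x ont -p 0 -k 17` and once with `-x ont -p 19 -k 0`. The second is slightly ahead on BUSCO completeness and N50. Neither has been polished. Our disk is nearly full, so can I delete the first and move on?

Best answer: Assemblies like yours are built from read overlaps, which wtdbg2 finds through short seeds. Your first run used ordinary k-mers, and your second used homopolymer-compressed ones. These probably detect different overlaps, so the runs can recover different genes and break in different places. Similar BUSCO totals would hide that, so keep both for now.

Run BUSCO identically on each, and extract the identifiers marked Complete or Duplicated from the full tables. Count those found only in the weaker run and divide by the number searched. That is roughly the most completeness you could gain. Also align the assemblies to see whether either bridges breaks in the other.

If the weaker run adds neither genes nor joins, delete it. Otherwise, run quickmerge with the more complete assembly as query, `-ml 10000`, and `-l` near the other assembly's N50.

Support for this comes from one aphid genome, so check your merge against both unpolished inputs. Keep and polish it if completeness and contiguity rise, duplication barely changes and total size remains plausible.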